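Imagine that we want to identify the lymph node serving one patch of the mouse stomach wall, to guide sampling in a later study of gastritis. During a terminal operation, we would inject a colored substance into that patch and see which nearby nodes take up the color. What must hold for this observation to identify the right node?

Nodes collect color from wherever tracer enters lymphatics. The tracer must therefore enter them, and only near the injection. In mouse intestine, Pelikan India ink visibly fails the first condition, and Evans blue and Chicago blue fail the second. AMI black Chinese calligraphy ink satisfies both. That evidence is qualitative, from one ink of each type in intestine, making AMI the first candidate for stomach. Inject 10 µl subserosally in one mouse, looking for a compact pocket and one or two dark nodes at 1 minute. On seeing that, map the rest identically.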